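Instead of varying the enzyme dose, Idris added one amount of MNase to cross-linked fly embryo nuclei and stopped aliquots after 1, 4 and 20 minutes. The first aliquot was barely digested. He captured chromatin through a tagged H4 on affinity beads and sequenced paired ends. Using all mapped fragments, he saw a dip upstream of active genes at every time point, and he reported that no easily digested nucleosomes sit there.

A time course with a tagged core histone has the same weakness as a dose series with an antibody. Even brief digestion can cut within a fragile particle. Its short remnants make up so little of the library that total coverage still dips where it sits.

Idris should split each aliquot into fragments below 140 bp and fragments of 140–200 bp. For each class and time, he should calculate CPM = local count × 1,000,000 / total fragments in that class. The one-minute short-fragment track is the one to search. He should look for peaks within 200 bp upstream of start sites, inside the mononucleosomal trough, and confirm that they weaken at 4 and 20 minutes. The H4 capture is what ties these pieces to histones, since other bound proteins also protect short DNA.

Support for this analysis comes mainly from concentration series, so he should verify on length histograms that his times span very light to heavy digestion. He should also check that the 20-minute short fragments mirror the regular nucleosome array.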